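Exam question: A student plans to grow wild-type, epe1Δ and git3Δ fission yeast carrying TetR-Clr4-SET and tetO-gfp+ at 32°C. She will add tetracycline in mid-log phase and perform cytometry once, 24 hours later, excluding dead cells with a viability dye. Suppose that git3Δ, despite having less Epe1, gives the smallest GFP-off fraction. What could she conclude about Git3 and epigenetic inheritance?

Model answer: Dead cells might be feared to contaminate the off gate, but the dye excludes them.

The weakness is that a single late measurement is being used to infer a loss. What remains depends on both the initial state and its stability, and a permanent mutation can affect either. If git3Δ cells express GFP before release, their low off fraction would make Git3 seem necessary for inheritance when it might only be needed for initial silencing.

This alternative is real. Both git3Δ and low glucose weaken silencing at this reporter before tetracycline, whereas epe1Δ starts silenced. Their increased spreading at a native boundary does not predict this, and the cause is unknown. She can therefore conclude nothing about inheritance.

She should first measure untreated cultures, fixing the gate at the 99th percentile of GFP-negative cells and comparing entire distributions with silenced wild-type and unsilenced controls. For strains with matching baselines, she can divide the final off fraction by the initial one, and compare by doublings as well as hours. If git3Δ is shifted, as expected, that calculation cannot compensate for different starting chromatin. She should report an initial silencing defect and state that inheritance is unresolved.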